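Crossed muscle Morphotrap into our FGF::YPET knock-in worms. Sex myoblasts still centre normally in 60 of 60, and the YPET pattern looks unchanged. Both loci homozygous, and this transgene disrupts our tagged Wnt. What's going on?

My best bet is that the trap isn't capturing your FGF. Muscle Morphotrap can miss EGL-17::YPET despite working for Wnt, for unknown reasons. Real capture should put YPET on muscle membranes, so normal centring doesn't yet show that spread is dispensable.

First, image L2 larvae with and without the trap at identical settings, alongside your Wnt strain. YPET on muscle would mean capture with enough escaping to signal.

If there's none, use the receptor as your sink, since binding shouldn't depend on the tag. Insert single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, as EGL-17 needs the 5A isoform. Confirm YPET on muscles near the source, and check that they look normal. Depletion is partial, so expect only about half the myoblasts to be misplaced, mostly posteriorly.

To troubleshoot the nanobody instead:

1. Muscle may be the wrong place for it. Express the trap in the source cells, using egl-17 regulatory sequences.
2. There may be too little trap during migration. Check its fluorescence beside the route in L2, and try a stronger or multicopy transgene if it's faint.
3. The tag may be inaccessible or cleaved off. The usual nanobody binds YPET, but processing could release untagged, active FGF. An anti-GFP blot may reveal this, and moving the tag is the fix.

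Score distance from the gonad centre before the myoblasts divide, with an egl-17 null for comparison, since centred versus not can hide small shifts. To abolish spread altogether, membrane-tether the endogenous FGF and check that it still signals locally.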